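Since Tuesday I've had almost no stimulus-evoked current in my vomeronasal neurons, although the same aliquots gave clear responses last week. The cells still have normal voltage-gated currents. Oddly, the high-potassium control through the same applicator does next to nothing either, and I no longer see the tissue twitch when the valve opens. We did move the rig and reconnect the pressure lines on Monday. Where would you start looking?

Start with the pressure lines you reconnected on Monday. No twitch and no potassium response almost certainly mean that nothing is leaving the applicator.

1. Check that the supply is on, the regulator reads its usual pressure, and the valve's inlet, outlet and vent haven't been swapped.

2. Disconnect the tubing at the holder, put the end in water and trigger the valve. No bubbles means an upstream leak, kink or valve fault. If the valve doesn't click, check its power and trigger cables.

3. If it bubbles, check the holder gasket and fit a fresh tip, flicking out any air.

Puff dye under the microscope to confirm that the plume reaches the knobs, since the move may have changed your aim or bath flow. Once high potassium works again, return to the same aliquots.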